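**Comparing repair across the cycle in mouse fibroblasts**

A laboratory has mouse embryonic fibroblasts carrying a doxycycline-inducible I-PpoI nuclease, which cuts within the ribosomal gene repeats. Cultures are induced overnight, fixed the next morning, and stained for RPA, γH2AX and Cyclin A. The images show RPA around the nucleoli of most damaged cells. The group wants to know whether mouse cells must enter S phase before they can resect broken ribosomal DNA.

A fixed cell shows the RPA present at fixation, with no record of when it arrived. After a night of cutting, cells that resected promptly and cells that began hours later can look identical. In human cells given I-PpoI mRNA, resection is mostly limited to S/G2 for 2 hours and emerges in G1 at around 4, possibly because recutting makes breaks persist.

Those timings may not hold in mouse cells, and induction adds its own delay, so find the window directly.

1. Fix before induction, hourly as the nuclease appears, and at several later times.
2. Define RPA positivity against a catalytically inactive nuclease, including foci within and around nucleoli.
3. Plot the RPA-positive share of damaged cells for each Cyclin A class.
4. Make the main comparison at the earliest time when both classes have clear, comparable γH2AX and S/G2 cells have RPA above background.

The last step matters most. An early gap that later closes means that prompt resection depends on cycle stage. The overnight images can establish only which cells eventually accumulate RPA.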